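A geneticist would naturally assume that destroying a start codon abolishes the protein. From my reading, some can still be made, probably because translation begins further along. Mass spectrometry may overlook what a sensitive antibody reveals, so a healthy mutant doesn't prove the protein dispensable.

What I take from this is that I can't show something is unnecessary by only mostly disabling it.

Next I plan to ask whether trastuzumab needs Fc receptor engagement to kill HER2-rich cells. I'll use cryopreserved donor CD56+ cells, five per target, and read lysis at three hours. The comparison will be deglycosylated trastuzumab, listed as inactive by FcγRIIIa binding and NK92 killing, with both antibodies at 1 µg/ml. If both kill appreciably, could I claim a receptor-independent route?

I would be arguing from an incomplete knockout myself. Removing the glycan is my start codon edit, the listed assays are my mass spectrometer, and primary cells are the detector sensitive enough to find what is left. I could end up crediting a new pathway with ordinary Fc activity.

So I couldn't claim it. Deglycosylated trastuzumab still drives primary cells, with about 200-fold lower potency and around 40% of parental lysis at my dose. Many feeble Fc contacts may add up, though that is unproven, and trace glycosylated antibody could do it too.

I'll check purity and run both forms as active antibodies, from 0.0001 to 1,000 ng/ml in each donor, against wells with effectors and targets alone. My equivalent of a full deletion will be pure F(ab')2, which should still kill if the Fc really is dispensable.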